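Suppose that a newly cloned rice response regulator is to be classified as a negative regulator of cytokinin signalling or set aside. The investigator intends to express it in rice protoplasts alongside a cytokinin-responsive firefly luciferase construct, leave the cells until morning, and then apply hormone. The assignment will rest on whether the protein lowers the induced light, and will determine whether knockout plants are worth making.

Try reading on the day of transfection, and test the protein both with and without an added B-type regulator. In Arabidopsis suspension-culture protoplasts, resting overnight brightens untreated ARR5 reporter wells and removes much of the induction, leaving little for an inhibitor to suppress. Starting at six hours preserves a small response, which grows about sevenfold or more when 0.5–2 µg of ARR2 plasmid accompanies 3 µg of reporter. However, ARR4, ARR7 and ARR15 then cease to inhibit.

Rice may differ in both its timing and its response to ARR2. Divide one protoplast batch between a start at six to eight hours and a start the next morning. At each time, run mock and cytokinin wells with and without ARR2, holding total DNA constant. Subtract the mock curve's area from the treated curve's area, and adopt the time at which this difference is greatest relative to replicate scatter.

Then assay the rice protein in both backgrounds, also comparing whole curves and total areas where ARR2 is absent. Proceed to knockouts if it reproducibly inhibits in either.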